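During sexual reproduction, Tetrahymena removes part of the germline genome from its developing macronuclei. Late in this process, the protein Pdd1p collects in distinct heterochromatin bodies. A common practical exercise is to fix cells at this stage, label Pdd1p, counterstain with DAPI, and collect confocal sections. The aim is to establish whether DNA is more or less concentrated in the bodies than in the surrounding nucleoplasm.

Make this comparison with an anti-DNA antibody. The bodies stain weakly with DAPI but intensely with the antibody, so their apparent emptiness probably conceals concentrated DNA. Because the cause is unknown, other dyes may mislead in the same way.

Outline the bodies by Pdd1p and divide their mean intensity by that of the nucleoplasm, subtracting background from each. Report the antibody and DAPI ratios together as relative staining. The evidence is qualitative, so verify that DNase removes the antibody signal, and seek support from in situ hybridization for a repeated eliminated element.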